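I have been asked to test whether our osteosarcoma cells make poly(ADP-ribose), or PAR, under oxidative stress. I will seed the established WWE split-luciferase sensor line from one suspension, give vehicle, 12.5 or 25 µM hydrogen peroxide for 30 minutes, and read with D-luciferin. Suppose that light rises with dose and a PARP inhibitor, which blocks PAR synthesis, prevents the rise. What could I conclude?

People will ask about unequal growth, but wells seeded alike won't grow apart in half an hour.

I am, though, applying a reactive chemical to cells that house my detector. When a treatment hampers signal production, the reading understates the biology. That can happen with this sensor: hundreds of micromolar peroxide suppress its light, possibly through oxidation, and it can seem dead while PAR is present.

For that to operate, the dose must exceed the working range, which runs from about 12.5 to 50 µM in these cells after 30 minutes. My highest dose is 25 µM, with the same timing and substrate. Both treatments lie on the rising part of the curve, where more light has its ordinary meaning.

I'll run the plate as planned and divide the treated means by the vehicle mean. Given that result, I would conclude that peroxide raises PAR in a dose-dependent way.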